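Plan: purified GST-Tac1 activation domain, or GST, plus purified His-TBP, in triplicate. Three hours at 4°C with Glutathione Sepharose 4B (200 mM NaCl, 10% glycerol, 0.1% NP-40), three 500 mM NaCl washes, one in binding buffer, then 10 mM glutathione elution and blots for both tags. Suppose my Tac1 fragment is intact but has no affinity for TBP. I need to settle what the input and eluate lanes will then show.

TBP has a basic, somewhat aggregation-prone core, so a little could cling to the Sepharose during three hours of mixing without ever touching Tac1. To reach the eluate, though, it would have to survive three 500 mM NaCl washes and then let go when 10 mM glutathione is added. The salt disrupts most weak electrostatic sticking, and detergent and glycerol limit adsorption in the first place. Buffered glutathione competes for the GST active site and gives TBP little reason to leave the matrix, so anything stuck firmly should mostly stay behind. Both samples also use the same resin, so any carryover would appear with GST alone too. Bead binding should not change the reading.

The input lanes will show His-TBP at equal strength in both reactions on the anti-His blot. The anti-GST blot will show free GST at about 26 kDa in the control and the fusion at 26 kDa plus the mass of the Tac1 fragment.

The eluate lanes will show strong GST and GST-Tac1 bands at those same positions, confirming that both baits were captured and released. His-TBP will be absent from both, or at most present as a similar faint trace on a long exposure, having left in the unbound fraction and washes.

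Across all three replicates, expect TBP in the inputs, bait in the eluates and no enrichment of TBP over GST alone. Record that as no detectable direct binding under these conditions.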